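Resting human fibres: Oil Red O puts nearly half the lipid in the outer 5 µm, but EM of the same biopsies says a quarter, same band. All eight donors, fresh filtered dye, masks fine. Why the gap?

I'd suspect Oil Red O itself, which can overstate the peripheral share even with fresh dye and good masks, and would do so in every donor. In a 70 µm fibre, the outer 5 µm is about a quarter of the area, so your EM result implies a plausible, fairly even distribution.

1. The dye's high background may hide central droplets, and it may stain membrane lipids near the edge. The mechanism is uncertain, but BODIPY 493/503 tends to show more droplets, more evenly spread.
2. Light microscopy can miss small central droplets, while blur enlarges and merges bright peripheral clusters. Use a confocal with a 1.4 NA objective, roughly 80 nm pixels and uniform thresholds.
3. Thawing, drying or solvent may move lipid, including fat from outside the fibre, towards the edge. Fix sections immediately and omit detergent.
4. The calculations may differ. Use droplet area in both methods, match fibre types, and weight EM fields by the area each zone occupies.

The quickest check is to compare absolute lipid area fractions in each zone using your existing images. A low centre with Oil Red O suggests missed or extracted droplets, whereas a high rim suggests membrane staining, blur or displaced lipid. Then drop the smallest droplets from the EM data, trying cutoffs of 0.3 to 0.5 µm. If the peripheral share approaches half, detection can explain the gap.

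Then compare both dyes on adjacent sections, using aqueous BODIPY at about 1 µg/ml for 20 minutes in darkness and imaging within a day. BODIPY matching EM would implicate Oil Red O. If both still disagree with it, use systematically sampled EM for distribution. Either way, don't draw regional conclusions from Oil Red O alone.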